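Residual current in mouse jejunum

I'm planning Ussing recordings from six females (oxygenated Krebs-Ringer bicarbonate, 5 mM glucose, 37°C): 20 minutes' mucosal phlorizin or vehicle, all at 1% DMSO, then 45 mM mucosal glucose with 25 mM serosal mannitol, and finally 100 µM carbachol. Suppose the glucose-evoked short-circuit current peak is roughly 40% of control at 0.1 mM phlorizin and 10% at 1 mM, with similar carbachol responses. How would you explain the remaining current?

DMSO can alter membranes and adds roughly 140 mOsm/L at 1%, but it permeates readily, precedes glucose by 20 minutes and is identical in all chambers. It cannot explain the dose dependence, and similar carbachol responses argue against differential damage.

Mannitol leaves the mucosal side about 20 mOsm/L hypertonic after the sugar additions. Across cation-selective jejunal junctions, this should produce a small lumen-positive streaming potential. That opposes the absorptive current, so it would slightly reduce the residual peak.

Phlorizin itself competes with glucose for SGLT1. Raising mucosal glucose to 50 mM, far above the transporter's Km, displaces some inhibitor despite preincubation. Brush-border lactase-phlorizin hydrolase may further lower its surface concentration by converting it to phloretin, a much weaker SGLT1 inhibitor. A 40% residual at 0.1 mM implies an apparent IC50 of roughly 0.07 mM, which predicts about 6% at 1 mM, reasonably close to 10%. These percentages are not exact fractions of active transporter, because any 5 mM glucose already on the mucosal side drives baseline current in controls and reduces their subsequent increment.

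The remaining current is most likely SGLT1 transport under incomplete competitive inhibition. No second pathway is needed, and GLUT2, being electroneutral, could not carry it directly. A smaller, osmotically matched glucose step from a glucose-free mucosal bath should be blocked more completely by the same phlorizin doses.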